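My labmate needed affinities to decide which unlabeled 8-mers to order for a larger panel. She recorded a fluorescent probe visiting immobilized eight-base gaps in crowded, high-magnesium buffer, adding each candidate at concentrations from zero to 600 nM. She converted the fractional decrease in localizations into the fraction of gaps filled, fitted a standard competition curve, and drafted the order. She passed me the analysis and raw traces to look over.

Localization counts depend on both how frequently a probe binds and how long it stays, and a competitor can reduce both. Across 100–600 nM, a complementary oligo may shorten residence substantially despite having no engineered toehold. Shortened events can also fall below detection, so her decrease cannot be assumed to measure filled gaps, and the affinities may be distorted.

Before ordering, I would extract frequency and dwell separately at every concentration, for each match and a single-mismatch partner. Where two lifetimes appear, I would average them by population. I would then test 1/τ = 1/τ₀ + kC, with τ the mean dwell, τ₀ its competitor-free value and C the concentration. A clearly positive k means that blocking vacant sites is an incomplete description. Evidence from different groups is uneven, so her own traces must settle this. Flat dwells would support her model.

I would also repeat one series at shorter exposure and end without competitor to check for site loss. She can then choose oligos by their measured matched-versus-mismatched contrast in localizations per molecule.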